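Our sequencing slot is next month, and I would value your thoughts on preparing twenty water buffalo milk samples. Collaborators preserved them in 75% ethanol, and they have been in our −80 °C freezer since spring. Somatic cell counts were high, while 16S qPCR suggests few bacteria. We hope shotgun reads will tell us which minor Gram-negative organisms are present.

Most people would extract total DNA, fearing that ethanol leaves bacteria vulnerable during host depletion, and would mostly sequence buffalo. Yet selective lysis can still uncover very sparse Gram-negative cells in milk preserved this way. Make it your default: pellet, discard all the ethanol, resuspend in PBS and use HostZERO.

Only one organism and kit support this, so first compare depleted and untreated aliquots, with unspiked controls and controls spiked before preservation. Proceed if the target's read share climbs well beyond background. Check any Pseudomonadaceae increase against sequenced kit blanks, since reagents can supply it.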